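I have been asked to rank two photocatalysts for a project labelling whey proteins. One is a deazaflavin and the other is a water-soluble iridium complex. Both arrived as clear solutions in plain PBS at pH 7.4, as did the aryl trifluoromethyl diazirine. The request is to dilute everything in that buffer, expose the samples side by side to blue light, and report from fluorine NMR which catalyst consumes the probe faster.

I should run both catalysts in the one buffer, as requested, and compare them directly. A common solvent gives a misleading ranking when it is rich in DMSO, usually because someone needed to dissolve a hydrophobic competitor. Excited deazaflavin then turns DMSO into dimethyl sulfone and shortens its own life. My solutions contain no DMSO, and this iridium complex dissolves in water. Neither catalyst is handicapped, and a second solvent series would add nothing to the decision.

The work is therefore straightforward.

1. I will make 1 mL samples in PBS containing 100 µM diazirine and 10 µM of either catalyst, with a foil-wrapped control for each.
2. I will seal them and pass argon through for 10 minutes, because oxygen competes for the catalyst's triplet state.
3. I will give separate vials 1, 2, 5 and 15 minutes at 450 nm, all at the same distance from the lamp. The short exposures matter most, as two finished reactions would look identical.
4. Afterwards I will add 4-(trifluoromethyl)benzoic acid to 100 µM and acquire the ¹⁹F spectra. The reference should fall near −61.4 ppm, the diazirine near −64.2 ppm and its alcohol product near −76.6 ppm.
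5. Dividing the diazirine integral by the reference integral gives me R for each exposed sample and R₀ for its wrapped control. I will plot percentage conversion, 100 × (1 − R/R₀), against time.

Whichever curve climbs sooner belongs to the faster activator, and I can report that order as it stands. Should either level off early, absorption spectra from before and after exposure will show whether catalyst was lost. Finally, I will try both on the whey proteins in aerated buffer, because consuming the probe quickly does not guarantee the strongest labelling.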